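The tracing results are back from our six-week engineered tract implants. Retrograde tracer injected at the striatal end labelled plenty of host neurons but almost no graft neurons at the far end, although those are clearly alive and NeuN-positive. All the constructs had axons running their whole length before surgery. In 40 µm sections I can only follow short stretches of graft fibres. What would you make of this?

My best bet is that the graft neurons survived but most no longer have axons reaching the injection site. Preformed axons can be damaged during delivery or die back afterwards, and NeuN tells you nothing about that. The host labelling shows that the tracer worked, though not that it reached graft terminals.

I'd consider these causes, in order:

- The axons were lost or the construct was compressed. Look for fibres that thin out, coil or end in bulbs. Brain tissue can enter an open needle during descent and compact the tract, even inside an intact hydrogel shell. Withdrawing over a stationary plunger protects it only during release.
- The axons are intact but barely enter the striatum, or the injection missed them. Measure the gap between the injection core and the actual graft tip. If they don't overlap, inject within about 200 to 300 µm of the tip.
- The graft neurons take up the tracer poorly. This is mainly a concern with viral tracers, whose tropism varies, so try cholera toxin B or Fluoro-Gold with about a week of survival.

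Start with your existing sections. Stain for a graft-specific axonal label, such as your reporter or human NCAM for human cells, and compare fibre density near the cell bodies, midway and at the striatal end. A steep decline suggests axon loss or compaction, fibres stopping short of the deposit suggest poor outgrowth or targeting, and plentiful fibres inside it suggest poor uptake.

Short stretches are expected at 40 µm because axons leave the section plane. If you have an uncut brain, immunolabel and clear a 1 to 2 mm slab containing the whole implant, then image it by light-sheet or confocal. Test your labels on spare tissue first. Failing that, cut serial sections parallel to the tract.

In the next cohort, collect two or three animals on the day of surgery and again at one to two weeks, which will separate delivery damage from later dieback. If the same-day grafts are compacted, cover the loaded needle with a thin polymer sheath, its tip heat-sealed and pre-slit. At depth, pull the sheath up to tear it open, then withdraw both over a stationary plunger. Repeat the same-day check to confirm that this works for your constructs.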